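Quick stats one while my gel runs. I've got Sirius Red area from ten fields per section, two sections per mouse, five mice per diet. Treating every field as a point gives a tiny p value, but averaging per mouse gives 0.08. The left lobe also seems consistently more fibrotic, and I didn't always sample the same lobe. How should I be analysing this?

The mouse is your unit, so n is five per diet. Diet was given to mice, and fields from one liver aren't independent, so the tiny p value is pseudoreplication. The 0.08 is the right kind of test, but uneven lobe sampling could be either inflating or hiding the effect.

1. Label every section by mouse, diet and lobe, and count the lobes in each diet. If one diet was mostly left lobe and the other mostly not, statistics can't reliably separate the two effects, and you need more sections.
2. If you still have the blocks, the cleanest fix is to cut the same lobe from all ten mice and stain them in one batch. Average fields per section, then sections per mouse, and run Welch's t test on the ten values.
3. To use what you have, provided lobes overlap between diets, average the fields per section and fit a mixed model. In R with lmerTest, that is lmer(log(area) ~ diet + lobe + (1 | mouse)), with unique mouse IDs and Kenward-Roger or Satterthwaite degrees of freedom. The log helps because percent area is usually skewed. Expect roughly eight degrees of freedom for diet; many more suggests mouse isn't being handled properly.
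4. Plot one dot per mouse and report the difference or fold change with its 95% confidence interval. Choose the main analysis before seeing its p value, and say that the lobe adjustment was added afterwards.

If it stays near 0.08, the result is inconclusive, since five per group only reliably detects large effects. Hydroxyproline on frozen tissue from a matched lobe would be a useful second measure. Extra fields will add little, so size the next cohort from the between-mouse SD and fix the lobes in advance.

When you rescore, do it blind with one threshold, and exclude the capsule and large vessels, because one big portal tract can dominate a mouse's average.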